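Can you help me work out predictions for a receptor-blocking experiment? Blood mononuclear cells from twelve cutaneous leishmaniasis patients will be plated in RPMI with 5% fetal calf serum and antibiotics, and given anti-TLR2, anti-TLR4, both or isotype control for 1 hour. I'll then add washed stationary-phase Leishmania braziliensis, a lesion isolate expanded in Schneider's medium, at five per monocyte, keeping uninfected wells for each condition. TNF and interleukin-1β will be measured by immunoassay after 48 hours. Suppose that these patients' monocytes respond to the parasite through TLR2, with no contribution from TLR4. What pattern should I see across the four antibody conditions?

Your predictions follow from which signal each antibody removes. TLR2 signalling drives TNF production and supplies pro-interleukin-1β, so blocking it should lower both cytokines. Interleukin-1β also needs inflammasome processing, so the two needn't fall by the same proportion.

One thing that could blur this is endotoxin carried in with the parasites or reagents, which would make anti-TLR4 look effective even though the parasite does not use that receptor. It would have to supply a substantial share of the infection-induced response. Washing removes most soluble material from the parasite culture, and contamination of serum or antibodies should show up in your uninfected wells, so I wouldn't expect it to change the pattern.

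The antibodies could also stimulate monocytes themselves, through receptor cross-linking or Fc receptors. The isotype control covers general Fc effects, provided its dose matches the total antibody used, and your uninfected wells for each condition would expose direct stimulation. Finally, blockade may be incomplete over 48 hours as receptors turn over and parasites enter phagosomes. With antibody left in the wells at a blocking concentration, that is more likely to leave some residual cytokine than to erase the difference.

After subtracting each condition's uninfected background, you should see the full TNF and interleukin-1β response with isotype control, and about the same response with anti-TLR4 alone. Anti-TLR2 should clearly reduce both cytokines, and the two antibodies together should give about the same reduction as anti-TLR2 alone. Uninfected wells should stay low throughout, while TLR2-blocked infected wells may remain somewhat above them. The most telling comparison is the combination against anti-TLR2 alone, because a consistent further drop would suggest a TLR4 contribution that your hypothesis does not predict.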